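How can an experiment say that something is unimportant without ever having tested it? Take a fungus carrying one construct meant to silence a family of genes. It works in a flask, but in a leaf some of the genes escape, possibly through regulation by their relatives. Infection proceeds, and the family is written off.

Or take Hoxa3-Cre, used to delete genes in two segments of the mouse hindbrain. It leaves the rear of one segment untouched, so neurons born there are spared and the mutant looks deceptively mild. Each time, part of the target escapes notice along with the treatment.

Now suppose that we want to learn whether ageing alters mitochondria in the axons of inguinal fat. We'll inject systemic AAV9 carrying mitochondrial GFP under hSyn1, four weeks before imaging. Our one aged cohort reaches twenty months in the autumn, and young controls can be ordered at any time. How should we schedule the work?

Notice that we're about to commit everything to a tool whose reach we haven't measured. Changes in the members it misses will be invisible. Our promoter is the silencing construct, and unlabelled axons are the escaping genes. Their mitochondria could deteriorate while we announce that age does little.

And in this fat, hSyn1 can indeed miss both tyrosine hydroxylase and CGRP axons, though most of the nerves make synapsin. The reason is unknown, and anti-GFP staining won't save the samples afterwards. Labs don't all agree, so the calendar must begin with a check.

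At least two months before the aged mice are due for injection, give spare animals the EF1α version, 1e12 vector genomes retro-orbitally. EF1α labels both classes with less background than CAG. Wait four weeks, counterstain for both markers, and score coverage in each, measuring mitochondria only within stained axons clear of labelled cells. Inject the cohort once both classes are represented.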